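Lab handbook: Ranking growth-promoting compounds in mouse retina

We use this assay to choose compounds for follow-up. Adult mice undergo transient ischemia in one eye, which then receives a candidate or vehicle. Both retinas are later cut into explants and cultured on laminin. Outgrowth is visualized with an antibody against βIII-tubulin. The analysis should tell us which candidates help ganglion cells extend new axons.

Most people first threshold the tubulin image and total the area outside the tissue. That can put the wrong compound on top. Ischemia brings more Müller cells and astrocytes out of explants, and some express βIII-tubulin. A candidate that merely encourages this migration could look like a growth promoter. Steps 1 and 4 matter most.

1. Stain for GFAP alongside βIII-tubulin and nuclei. GFAP identifies glia that tubulin alone would pass as neuronal.
2. Image the entire rim of equally sized explants, because growth is uneven around the edge.
3. Define an axon as a thin, continuous, tubulin-positive, GFAP-negative fiber. Star-shaped glia are easy to reject, but elongated glial processes often show no nucleus and can resemble axons.
4. On coded images, count axons crossing a line 200 µm from the edge. Check GFAP at every crossing, since glia may reach that far.
5. Examine overlaps in confocal sections. Axons often travel along glia, so erasing all GFAP-positive pixels would discard real growth.
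6. Divide GFAP-positive area outside the explant by explant area, and tally double-positive cells separately. These values show whether a compound affects glia.
7. Average about five to eight attached explants per retina, because individual pieces vary widely. Calculate the difference between eyes for each mouse, then compare those differences between candidate and vehicle groups.

Before relying on an older area ranking, divide its signal into axonal, glial, and ambiguous parts. The axonal advantage should hold with and without the ambiguous part and agree with crossing counts. If slides cannot be restained, count clearly traceable fibers provisionally and note that the area may reflect axons, glia, or both.

The evidence for this problem is limited and comes from rats, so estimate the glial share in our own mouse images. Area is acceptable if that share is negligible in every group. Any hit still needs testing for regeneration in vivo.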